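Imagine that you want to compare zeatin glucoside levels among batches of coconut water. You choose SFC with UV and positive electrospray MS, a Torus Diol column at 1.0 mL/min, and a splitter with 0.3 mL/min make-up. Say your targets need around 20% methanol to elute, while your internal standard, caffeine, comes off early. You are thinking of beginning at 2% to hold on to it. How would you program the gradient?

Set the start near 10%. At 2%, caffeine arrives on time, but its MS area has about 15% relative standard deviation, make-up notwithstanding, and your ratios suffer with it. We think the spray pulses.

The remedy is bench lore so far, so test it. Make six injections from each start, and compare area scatter for caffeine and a glucoside in UV and MS. Noise in caffeine's MS peak alone points to the MS end. If that noise drops and your first analytes stay apart, use 10%.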